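In glucose-limited cultures of a protein-secreting Δflo8 strain of the yeast Komagataella phaffii, a longer wait in the starting chemostat worsens later adaptation to near-zero growth in a retentostat. In a retentostat, a filter holds cells in a continuously fed reactor until growth nearly stops. Extending the preceding chemostat from 12 to 18 days, at a dilution rate of 0.025 h⁻¹, nearly doubles the maintenance requirement in the retentostat, meaning the glucose that cells consume just to stay alive. Viability and biomass yield also fall. The mechanism is unknown. Reaching steady state therefore does not make starting cultures interchangeable.

1. Give the chemostat phase an end date. It is tempting to treat five volume changes as a minimum and any further wait as harmless. That rule describes replacement of the medium and does not guarantee that the cells have stopped changing. Nor is a small number of generations reassuring, since the six extra days add only about five doublings.

2. For this yeast under similar conditions, switch at about 12 days instead of holding the culture longer. At 0.025 h⁻¹, that is 7.2 volume changes. In aerobic culture at 30 °C and pH 5.0, viability then stays high through four weeks of retentostat. It is a condition that works, with no optimum or cutoff established.

3. Use the same chemostat duration for every strain or treatment you compare, and analyze any delayed run separately. Otherwise, a difference in culture history can pass for an effect of the strain or product. Matching does not replace the time limit, because equally long holds could leave every run with high maintenance.

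4. If you cannot avoid long or varying holds with another strain or under other conditions, compare your longest hold with a prompt switch, in replicate. Stagger inoculation from one cell bank so that both groups switch on the same day with the same medium lot. Then compare retentostat viability and maintenance, fitted from viable biomass accumulation, against the spread between replicates.

The effect is not established for other strains, organisms or dilution rates, or for protein output, nor is it known whether days or volume changes matter. Elsewhere, do not assume either a twofold penalty or that waiting is safe. A routine that already switches every run of this strain at about 12 days under these conditions needs no change. By default, fix the switch date before inoculating, switch soon after steady state is confirmed, and keep that duration the same across runs.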